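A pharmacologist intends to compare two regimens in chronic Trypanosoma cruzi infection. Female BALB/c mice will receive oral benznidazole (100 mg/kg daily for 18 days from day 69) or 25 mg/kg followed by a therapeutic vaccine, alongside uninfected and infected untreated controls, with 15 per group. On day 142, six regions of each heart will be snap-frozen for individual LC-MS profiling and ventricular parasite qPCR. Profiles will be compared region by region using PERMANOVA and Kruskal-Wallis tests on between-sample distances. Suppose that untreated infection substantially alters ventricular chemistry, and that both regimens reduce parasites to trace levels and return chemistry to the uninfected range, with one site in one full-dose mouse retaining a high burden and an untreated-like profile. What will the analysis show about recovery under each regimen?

I'll begin with where the samples would sit in chemical space. In the affected ventricular regions, untreated mice lie well away from uninfected mice, while both treated groups overlap the uninfected cluster. The exception is one full-dose sample. Because regions are profiled and analysed individually, it affects just one regional comparison, where it is one mouse out of 15.

Could that sample make the full-dose regimen look incomplete? It moves its group's centroid roughly a fifteenth of the way towards the untreated position. The squared separation is then only about 1/225 of the untreated effect, and the same sample increases within-group variation. I would not expect PERMANOVA to find a difference on that basis. It would take several such mice, or a shift shared across the group.

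I also wonder about the distance tests, since each mouse is reused in many pairs. That one sample generates 15 large distances to the uninfected controls, and treating pairs as independent can make Kruskal-Wallis p-values too optimistic. Still, these are only 15 of 225 distances, or about 7%. The median barely moves, and the chance that a full-dose distance exceeds a comparable recovered distance rises from 50% to roughly 53%. That is unlikely to create a convincing difference alone. Permuting labels by mouse would handle the dependence properly.

I therefore expect the analysis to show clear ventricular disturbance in untreated infection and recovery under both regimens, with treated profiles distinct from untreated ones and close to uninfected controls. Parasite burdens will be at trace levels apart from the one site, which should be reported as a focal persistence of infection with locally abnormal chemistry. That single observation does not establish that the vaccine combination is superior or overturn group-level recovery with full-dose benznidazole at day 142.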